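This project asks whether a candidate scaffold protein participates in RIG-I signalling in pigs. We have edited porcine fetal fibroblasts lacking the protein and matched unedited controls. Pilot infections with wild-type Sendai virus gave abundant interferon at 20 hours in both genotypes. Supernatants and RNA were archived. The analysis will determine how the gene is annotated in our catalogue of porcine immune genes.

**Primary comparison.** We will estimate the knockout-to-control interferon ratio, with its confidence interval, separately for wild-type Sendai, established C- or V-deficient strains, Newcastle disease virus and transfected in vitro-transcribed double-stranded RNA. Sendai infections will share dose and harvest times. The pilot cannot decide the annotation, because wild-type virus may conceal a partial loss despite vigorous induction.

**Branch analyses.** IL-6, beginning with archived samples, and NF-κB DNA binding will be interpreted independently of interferon. Because normal IRF3 dimerisation does not exclude a defect, we will also assess IRF7 phosphorylation and follow IFNα RNA and protein from early times. Transcript differences may reverse by 24 hours.

**Decision rules.** The gene will be annotated as contributing if several stimuli expose defects that re-expression corrects. If every stimulus and branch is normal, it will be listed as dispensable in these fibroblasts, with redundancy possible. Otherwise, its role stays open.

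**Limitation.** The precedent for masking is a single mouse adaptor. Our primary comparison will test whether it occurs here.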